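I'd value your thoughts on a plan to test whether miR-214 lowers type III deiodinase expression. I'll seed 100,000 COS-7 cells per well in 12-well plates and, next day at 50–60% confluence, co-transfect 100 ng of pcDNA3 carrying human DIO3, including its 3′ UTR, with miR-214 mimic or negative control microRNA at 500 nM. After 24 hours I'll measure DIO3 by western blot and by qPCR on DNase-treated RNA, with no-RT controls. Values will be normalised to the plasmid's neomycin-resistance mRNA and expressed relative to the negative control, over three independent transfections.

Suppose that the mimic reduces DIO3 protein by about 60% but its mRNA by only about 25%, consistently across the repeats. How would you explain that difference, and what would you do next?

With 40% of the protein remaining and 75% of the mRNA, protein per transcript has fallen to about 53% of control. MicroRNAs both destabilise transcripts and inhibit translation, so this gap is reasonable at 24 hours.

One concern is that 500 nM RNA could alter plasmid delivery. However, both arms receive the same amount, and the neomycin transcript corrects for remaining differences. To explain the gap, delivery would have to differ about twofold between arms and go uncorrected in the blot. That is unlikely, and would show in the neomycin values.

Indirect effects of such a high dose are more plausible. DIO3 is a selenoprotein whose translation requires the SECIS element in its 3′ UTR. The construct includes this, but an effect of the mimic on selenocysteine insertion would also lower protein more than mRNA. Direct targeting remains the simpler explanation.

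The likeliest reading is therefore that miR-214 represses DIO3 translation, with modest additional mRNA decay. The next step is to mutate the predicted seed site, leaving the SECIS intact, and compare wild-type and mutant constructs at roughly 10–100 nM mimic. Loss of repression in the mutant would support direct action. A miR-214 inhibitor in cells naturally expressing both would then test physiological relevance.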